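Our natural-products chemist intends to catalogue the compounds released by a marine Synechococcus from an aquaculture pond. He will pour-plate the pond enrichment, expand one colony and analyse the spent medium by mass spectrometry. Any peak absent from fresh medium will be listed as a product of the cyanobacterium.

Some of those peaks could belong to heterotrophs, which often persist in pour-plate colonies. If the enrichment contains them, he should try drying very dilute spots, about one cyanobacterium each, on a 0.2 µm filter over soft agar holding live helper bacteria. Several Synechococcus strains yield clean, probably clonal colonies this way, though his pond strain needs its own test. He should screen many picks in marine broth and by flow cytometry, replate any that fail, and collect medium only from a line that still tests clean after scale-up.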